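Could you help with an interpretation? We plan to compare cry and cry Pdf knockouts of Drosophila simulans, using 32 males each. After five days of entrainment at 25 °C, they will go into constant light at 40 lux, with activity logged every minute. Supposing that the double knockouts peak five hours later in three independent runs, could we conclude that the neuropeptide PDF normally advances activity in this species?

All three runs would sample the same level of a stimulus that the animals sense throughout. A mutation can change how an animal responds to its surroundings, so the gap between mutant and control may belong to that level alone. Repeating the experiment there makes the estimate more precise without showing how widely it applies.

Your stimulus is light, which flies lacking the photoreceptor CRY still detect through their eyes. In D. melanogaster, cry controls peak at nearly the same time across a wide range of brightness, whereas cry Pdf flies peak hours later than controls in dim light and hours earlier in bright light. Nobody knows why, and for simulans this is only a suspicion. But your 40 lux is near the dim end, and a brighter incubator might lead you to the opposite account of PDF.

You could therefore conclude only that activity peaked later at 40 lux, adding that brighter light may remove or reverse the difference. To go further, run about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, with identical entrainment and temperature. Fit each fly's peak on day two, since your double mutants may lose their rhythm within four or five cycles, as melanogaster ones do. Calculate the difference between circular means at each intensity, and repeat the series. Attribute a general delay to loss of PDF only if the knockouts are later at every level.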